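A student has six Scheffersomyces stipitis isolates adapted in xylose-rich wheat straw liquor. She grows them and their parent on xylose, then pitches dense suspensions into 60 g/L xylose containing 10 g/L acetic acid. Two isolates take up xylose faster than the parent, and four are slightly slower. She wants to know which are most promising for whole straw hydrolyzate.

**Can she discard the slower four?**

Not yet. Adaptation may have improved their switch from glucose to xylose, which xylose-grown cells skip.

**What should she run?**

She should grow every strain, parent included, on each sugar separately, harvest before sugar runs out, and compare uptake per unit biomass from pitching onward, lag included.

**What if the two rankings conflict?**

She should favor the glucose-grown ranking, because cells in whole hydrolyzate consume glucose first. Such reversals rest on limited evidence, and running both precultures shows whether her isolates have one.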